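Over cloudy mountains, satellite maps often disagree about what covers the ground. Merging them gives low scores for every habitat, so a plant recorded there seems to dislike forest, grassland and farmland alike. The scores register agreement as well as cover.

A hearing test has a similar flaw. Children judging whether a sound slides upward tend to say yes to any high sound, so their answers register height as well as movement. Either way, an unintended ingredient is read as the intended one.

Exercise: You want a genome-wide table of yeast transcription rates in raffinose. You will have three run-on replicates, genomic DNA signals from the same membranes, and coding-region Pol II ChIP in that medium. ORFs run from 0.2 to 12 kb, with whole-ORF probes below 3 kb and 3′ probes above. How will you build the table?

Solution: Your unintended ingredient, like map agreement or pitch height, is ORF length. On these arrays it lifts short genes above equally active long ones.

Dividing by genomic DNA still leaves run-on falling with length more steeply than ChIP, and mending the 3 kb step alone preserves that slope. Because some trend may be real, remove only the excess over ChIP. Normalize and average the replicates, then z-score both assays' log2 values. Within each probe design, fit lowess curves against length and take run-on minus ChIP as the bias. Tabulate corrected log2 rates as (run-on z − bias) × SD + mean, using the original run-on log2 SD and mean.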